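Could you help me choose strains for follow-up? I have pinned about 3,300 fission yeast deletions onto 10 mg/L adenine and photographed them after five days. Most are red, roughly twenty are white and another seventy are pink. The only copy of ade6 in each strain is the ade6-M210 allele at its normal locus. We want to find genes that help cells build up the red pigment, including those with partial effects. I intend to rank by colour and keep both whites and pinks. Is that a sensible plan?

Yes, go ahead and rank by colour. Pink colonies make a poor shortlist when colour stands in for silencing of a pericentromeric ade6+ reporter, possibly because many deletions change pigmentation by other routes. Such screens should be shortlisted by growth without adenine. Your strains carry only ade6-M210, so they have no functional reporter to switch on, and altered pigmentation is exactly what you want to find. Selecting for growth without adenine would discard your real hits.

1. Repin the candidates in quadruplicate on the same low-adenine medium, changing their positions. Put the red parent and a white Ade+ strain on each plate to define the ends of the scale.

2. Incubate until the parent is clearly red, then photograph all plates at the same age under the same lighting.

3. Score each strain as white, pink, slightly pale or parental red. Keep the whites and pinks whose replicates agree, and rank them by loss of colour.

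4. Pin a copy on fully supplemented medium to flag sick strains. Small colonies can be slow to colour, so look at these again once they have grown.

5. Check the cutoff against genes already known to affect pigment accumulation. For each colour class, divide known genes by total strains, and include the slightly pale class if known genes still appear there.

6. Label deletions that block purine synthesis upstream of Ade6. These prevent the pigment precursor from forming, so they are useful positive controls, although they say little about its later handling.

7. Verify deletions by PCR, both in your hits and in any expected mutants that stayed red. Confirm the ade6 allele in the hits too, since different alleles give different shades.

8. Remake or complement the most interesting deletions to show that the colour change belongs to the deleted gene. Those that pass are your strains for detailed study.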